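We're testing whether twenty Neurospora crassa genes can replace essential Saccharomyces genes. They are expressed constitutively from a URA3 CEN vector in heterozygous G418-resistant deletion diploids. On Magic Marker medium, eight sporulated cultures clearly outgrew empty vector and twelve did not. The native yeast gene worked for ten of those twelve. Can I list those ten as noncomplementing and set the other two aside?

Dissect tetrads for all twelve before listing any. Plating can overlook roughly a third of genuine complementation, even native rescue, and a good control doesn't prove that partial rescue would show. Grow the spores nonselectively for a week beside both controls. Accept recurring small or third survivors that grow on G418 and without uracil but fail on 5-FOA. Reject a gene only when none appear, about fifteen wild-type spores carry plasmid, and both controls behave in tetrads. Other groups' results vary, so compare the two assays in your own hands.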